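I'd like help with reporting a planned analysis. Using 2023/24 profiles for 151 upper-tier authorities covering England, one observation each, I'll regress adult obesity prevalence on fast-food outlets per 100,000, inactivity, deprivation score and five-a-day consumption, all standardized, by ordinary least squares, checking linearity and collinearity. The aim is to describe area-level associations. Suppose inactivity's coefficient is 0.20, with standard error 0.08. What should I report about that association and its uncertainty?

Taken at face value, 0.20 with a standard error of 0.08 gives a 95% interval of about 0.04 to 0.36 and p near 0.014. That calculation treats the 151 authorities' errors as independent.

When I picture an adult counted in these data, she wakes in one borough, works in another and shares food habits, transport and economic history with people across the boundary. Neighbouring authorities therefore resemble each other in inactivity and probably in unmeasured influences on obesity. When both a predictor and the residuals cluster geographically, ordinary least squares usually understates the uncertainty. Linearity and collinearity checks won't reveal this.

How much would matter? The standard error need only rise to just over 0.10, by about 27%, for the interval to include zero. Deprivation and diet will absorb some regional patterning, but with clusters such as the London boroughs and the North East, inflation of that size is quite plausible. Its actual size requires the residuals.

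I would report that one standard deviation more inactivity is associated with 0.20 standard deviations higher area obesity prevalence, adjusted for the other three variables (or 0.20 percentage points if only the predictors were standardized). I would label 0.04 to 0.36 as a nominal interval that is probably too narrow, and wouldn't yet claim that the association excludes zero. I would calculate Moran's I on the residuals and, if they cluster, report a spatial error model or spatially robust interval as the main result.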